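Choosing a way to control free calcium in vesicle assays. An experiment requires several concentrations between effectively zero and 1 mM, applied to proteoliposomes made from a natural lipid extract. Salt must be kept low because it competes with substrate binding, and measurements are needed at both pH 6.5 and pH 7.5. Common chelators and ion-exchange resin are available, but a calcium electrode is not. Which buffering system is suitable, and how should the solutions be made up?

Use 1 mM chelator, chosen by range and calculated separately for each pH, because no single one covers the whole span. Keep about 1.5 mM free magnesium throughout. Natural extracts usually contain anionic lipids, and at low salt, removing all divalent cations can suppress transport, making calcium look like an activator. Check that substrate binding tolerates the magnesium.

1. Make up 10 to 20 mM PIPES for pH 6.5 and HEPES for pH 7.5, with sucrose for osmotic balance. Treat with Chelex before adding chelator, ultrapure magnesium chloride or calcium, readjust the pH, and store in plastic.
2. Use BAPTA without calcium for zero, and with calcium up to about 1 µM. It is much less pH-sensitive than EGTA, whose affinity changes nearly a hundredfold between your two conditions.
3. Use dibromo-BAPTA for roughly 1 to 10 µM, then HEDTA or NTA to bridge the gap to 100 µM. These last two also bind magnesium, which shifts their calcium range upwards. Above that, add calcium chloride directly.
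4. Calculate totals for both metals in MaxChelator at your actual temperature and ionic strength. Use a certified calcium standard, adjust pH after mixing, and match ionic strength across the series.

Natural lipids both carry and bind calcium, so prepare vesicles with chelator and magnesium, then exchange them into each final solution by gel filtration. Freeze, thaw and extrude if the inside must match too.

Check the low points with fura-2, calibrated at each pH with magnesium present, and report the rest as calculated values. At 1 mM, watch for turbidity, which signals aggregation.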